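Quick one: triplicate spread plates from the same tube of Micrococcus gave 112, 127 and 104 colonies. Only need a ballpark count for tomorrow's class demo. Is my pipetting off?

Your pipetting looks fine, and those are good triplicates. Cells land in each aliquot at random, so even perfect pipetting gives a standard deviation of about the square root of the count. With your mean of 114, that is about 11 colonies, and yours is about 12. All three plates are also within the usual countable range of 30 to 300, so there's no need to repeat anything.

To get your number for tomorrow:

1. Divide the mean by the volume plated in mL. If you spread 100 µL, that gives about 1,140 colony-forming units (CFU) per mL in the tube you plated from.
2. Multiply by the total dilution factor to get back to the original culture. For example, a 10⁻⁵ dilution would give 1.14 × 10⁸ CFU per mL.
3. Round to one or two significant figures, since the counting uncertainty alone is roughly 10%. In that example, "about a hundred million per mL" is all the class needs.

Call the result CFU rather than cells, because Micrococcus grows in tetrads and clusters, each of which makes just one colony. If the students will be plating from the same culture, keep it in the fridge overnight, vortex it well, and make fresh dilutions on the day. The same dilution and volume should give them around a hundred colonies per plate again.

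Seal today's plates and store them upside down in the fridge so you can bring them along. They show nicely why three samples from one tube don't give identical counts.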